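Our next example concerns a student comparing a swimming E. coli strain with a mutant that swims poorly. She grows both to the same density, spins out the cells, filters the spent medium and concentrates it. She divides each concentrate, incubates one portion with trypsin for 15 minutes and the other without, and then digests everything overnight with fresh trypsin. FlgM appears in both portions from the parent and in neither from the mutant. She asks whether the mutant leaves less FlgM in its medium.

She can read this in the usual way: the result points to less extracellular FlgM in the mutant culture.

When would we hesitate? We would hesitate if trypsin had been added to washed, living cells. There the enzyme can alter release or recovery, so that a soluble exported protein appears only in the treated sample and gets mistaken for a surface component.

Look at the order of her steps, though. The cells were gone and the medium was filtered before any enzyme went in. Trypsin had no flagella on living cells to damage, no cells to release protein from, and no influence on what passed the filter. Both portions began with the same accumulated protein, so finding FlgM in both parental portions is just what we expect.

She should therefore compare matching portions between strains, normalise to culture volume and cell density, and repeat with independent cultures. Ribosomal proteins and elongation factor Tu will show whether unequal lysis contributes. She should report the mutant's FlgM as below detection, and use a quantitative assay if she wants a ratio.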